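Sign surveys are meant to tell ecologists which plots an animal occupies, using its calls, droppings and food piles. Occasionally an old dropping is judged fresh, or a call is placed on the wrong side of a boundary. If every record is believed, repeated visits turn empty plots into occupied ones.

Gene disruption screens are meant to find what a malaria parasite cannot live without. Yet disruption sometimes fails for technical reasons. If every failure is labelled essential, a family of mostly dispensable genes can supply more false essentials than true ones. In both fields, occasional errors among many ordinary cases get counted as findings.

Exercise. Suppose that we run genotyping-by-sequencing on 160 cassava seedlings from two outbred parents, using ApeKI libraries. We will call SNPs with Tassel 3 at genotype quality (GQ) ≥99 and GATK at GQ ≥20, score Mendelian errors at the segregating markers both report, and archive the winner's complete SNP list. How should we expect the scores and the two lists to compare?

Solution. The list is drawn from a huge number of ordinary cases, none of which enters the test. Even rare mistakes there can add up to many discoveries. Monomorphic sites are our empty plots and dispensable genes, and one false heterozygote makes such a site a SNP. The score could therefore endorse a badly inflated list.

Which caller suffers cannot be deduced from the analogy. Expect similar scores at shared markers, but Tassel 3 can give about thirty times more spurious SNPs at these cutoffs, probably because it ignores base qualities. That size rests on limited evidence, so measure it.

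Take each caller's whole output, keep sites called in at least 80% of plants, and compute observed heterozygosity (Ho) and minor allele frequency (MAF). Where Ho is below 0.2, count all minor-allele calls as errors. At 0.2–0.8, count minor-allele homozygotes and inconsistent parents if MAF is at most 0.37, and homozygous parents otherwise. Above 0.8, count homozygous progeny and heterozygous parents. Compare the four totals separately.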